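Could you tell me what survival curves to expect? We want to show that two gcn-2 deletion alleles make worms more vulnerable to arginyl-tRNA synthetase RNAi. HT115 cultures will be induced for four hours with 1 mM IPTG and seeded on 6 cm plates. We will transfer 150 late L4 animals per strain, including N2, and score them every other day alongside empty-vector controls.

Your comparison relies on the normal animal holding out longer while a function it needs is cut as far as the method allows. Holding out is probably possible only when the cut is partial. Beyond some depth, an intact protective pathway no longer buys any time.

For this clone, 1 mM IPTG reaches that depth. Expect N2 and the mutants to lose roughly 40% of their lifespan and to die more or less together. Agreement between two alleles would make this false negative look especially convincing.

To see the vulnerability, you need to weaken the knockdown. Start at 0.25 mM, where you can expect the mutants to live roughly a tenth less than treated N2. Few doses have been explored, so pilot 0.1 and 1 mM beside it, keeping your four-hour induction and bacterial density constant. Match the plates to the culture dose at first, since 1 mM in the agar could undo the reduction. Settle on the condition that costs N2 about 15–20% of its lifespan, and run all three strains there with identically induced empty vector.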